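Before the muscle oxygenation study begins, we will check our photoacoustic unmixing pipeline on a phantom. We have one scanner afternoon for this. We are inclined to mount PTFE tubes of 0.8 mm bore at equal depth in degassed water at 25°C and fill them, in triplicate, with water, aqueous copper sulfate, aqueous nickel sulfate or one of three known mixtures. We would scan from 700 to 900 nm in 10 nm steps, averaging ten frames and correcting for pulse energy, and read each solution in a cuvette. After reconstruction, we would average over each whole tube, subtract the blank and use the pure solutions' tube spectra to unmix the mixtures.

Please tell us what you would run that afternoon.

The weak point is the assumption that the pure solutions' tube spectra add in proportion to concentration. Their optical absorption should, but dissolved sulfates also change thermal expansion, sound speed and heat capacity, and therefore the pressure generated per unit of absorbed energy. Nickel sulfate absorbs weakly over much of this range, so its stock will probably be much more concentrated than the copper stock and convert heat to sound more efficiently. Each reference spectrum would then carry its own gain, whereas both salts in a mixture share one. If nickel's gain were 30% higher, an equal mixture would unmix as about 57% copper, with an excellent fit. The size is uncertain without the concentrations, but a correct pipeline could appear biased.

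Other concerns look smaller. PTFE scatters light and reflects sound, but identical tubes at equal depth share those effects. The bath absorbs more toward 900 nm, yet that coloring is also present in the reference spectra. The water blank will not exactly match the water signal in a salty solution, although the residual should be small beside the salts' absorption. Light also decays within each tube, but only modestly across 0.8 mm at blood-like absorption.

I would run the afternoon's scans as proposed and alter the analysis using the cuvette readings you are already taking. For each pure solution, fit a single scale factor between its blank-subtracted tube spectrum and its cuvette absorption spectrum, then divide the tube spectrum by that factor. Unmix with these rescaled references and express each coefficient as a fraction of their sum, which cancels the mixture's own gain. Judge the pipeline on how well those fractions match the known mixing ratios, since oxygen saturation is the same kind of ratio.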